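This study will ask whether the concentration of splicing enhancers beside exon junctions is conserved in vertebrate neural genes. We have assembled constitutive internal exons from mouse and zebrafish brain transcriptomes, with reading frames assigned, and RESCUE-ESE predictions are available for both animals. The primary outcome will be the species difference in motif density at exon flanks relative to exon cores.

Each list must qualify before scanning, because the largely C-rich zebrafish predictions favour amino acids avoided near junctions and could mimic evolutionary change. We will compare each list's composition with coding sequence and verified enhancers. We will also regress amino acid frequencies on junction distance, then rank-correlate those slopes with codon enrichment in the list, requiring a negative value. If the species' slopes agree but a list fails, both animals will be scanned with shared and with human hexamers. These substitutes are unproven in fish and must pass the same test.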